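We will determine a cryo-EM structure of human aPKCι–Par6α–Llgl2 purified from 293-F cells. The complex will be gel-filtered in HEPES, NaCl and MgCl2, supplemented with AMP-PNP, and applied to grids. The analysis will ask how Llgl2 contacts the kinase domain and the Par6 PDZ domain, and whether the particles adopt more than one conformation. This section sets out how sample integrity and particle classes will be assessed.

Nucleotide-driven disassembly is a concern when this complex is given ATP. On washed beads, ATP alone releases most of the aPKC–Par6 in minutes, and measurements of regulated release therefore begin with Mg-ADP preloading. Our only added nucleotide is AMP-PNP, with which aPKC and Par6 remain bound to Llgl2, and we are not timing a release reaction. The sample needs no ADP step.

We will confirm that all three subunits co-elute by running the peak fractions on SDS-PAGE. Movies will undergo motion correction and contrast transfer function estimation, followed by particle picking and two-dimensional classification. Ab initio reconstruction and three-dimensional classification will separate intact particles from damaged ones and identify distinct conformations. Each well-populated class will be refined with independent half-sets, and resolution will be reported at a Fourier shell correlation of 0.143.

Interfaces will be modelled only where the local density supports them, and nucleotide occupancy will be judged from the map. We will prepare grids with AMP-PNP as specified and proceed with standard single-particle processing.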